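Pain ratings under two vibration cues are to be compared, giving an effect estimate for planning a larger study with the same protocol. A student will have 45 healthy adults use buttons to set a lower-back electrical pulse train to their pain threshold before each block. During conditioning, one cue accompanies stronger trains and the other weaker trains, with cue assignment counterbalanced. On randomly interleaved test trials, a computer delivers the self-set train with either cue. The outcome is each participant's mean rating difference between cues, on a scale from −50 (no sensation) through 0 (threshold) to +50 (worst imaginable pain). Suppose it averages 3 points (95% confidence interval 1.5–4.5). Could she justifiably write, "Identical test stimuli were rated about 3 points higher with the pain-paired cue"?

The sentence claims that the test stimuli were physically the same and that their ratings differed by cue.

The first possible difficulty is that the train is reset before each block, so intensity varies between blocks and people. However, both cues accompany the same self-set train within a block, and the outcome is a within-participant difference. Random interleaving also prevents habituation or sensitization from systematically favouring either cue.

Next, participants set the threshold themselves, whereas a computer delivers the test trains. Self-controlled stimulation can feel weaker than externally delivered stimulation, so test ratings need not centre on zero. That shift applies under both cues, however, and the sentence does not claim that the stimuli were felt at threshold.

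Vibration can itself alter electrical sensation, and one cue might mask it more than the other. Counterbalancing separates that physical difference from the pairing with stronger trains.

The scale covers both nonpainful and painful sensations, so a 3-point difference need not mean more pain on every trial. It does allow ratings to move in either direction from threshold, avoiding a floor there, and the wording says only "rated higher". Likewise, participants might recognize the pairing and adjust their reports, but this concerns why the ratings differ, which the sentence leaves open.

Finally, the interval of 1.5–4.5 excludes zero and supports "about 3 points" as the estimate. Because the larger study will use the same protocol, the estimate concerns the right quantity for planning it.

None of these issues undermines the comparison. She can justifiably write the sentence as proposed, reporting the confidence interval with it.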